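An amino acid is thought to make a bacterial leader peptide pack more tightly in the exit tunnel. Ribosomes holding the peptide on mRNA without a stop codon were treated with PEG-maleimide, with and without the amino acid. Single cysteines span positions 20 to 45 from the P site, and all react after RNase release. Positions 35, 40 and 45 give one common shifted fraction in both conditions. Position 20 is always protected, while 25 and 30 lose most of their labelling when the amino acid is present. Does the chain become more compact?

Compare the shifted fractions directly, position by position. The reason this works follows from how the bands arise.

At distance d, the background-corrected measurement is f(d) = shifted/(shifted + unshifted). Write it as f(d) = P × a(d), where P is the level reached outside the tunnel and a(d) is relative exposure, running from about zero to one. For treated and untreated samples, it follows that

f(treated)/f(untreated) = [P(treated)/P(untreated)] × [a(treated)/a(untreated)].

When P differs between samples, as it can between constructs, the first factor can hide or reverse the second. Each curve must then be scaled to its own P.

Here the three outer positions are flat and equal in both conditions, so the first factor is one. Lower labelling thus means lower exposure, and no rescaling is needed.

With the amino acid, protection extends through position 30, whereas without it that site is accessible. More residues are sheltered in the tunnel, which supports greater compaction. Nothing in the equation specifies whether a helix forms or whether arrest becomes stronger.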